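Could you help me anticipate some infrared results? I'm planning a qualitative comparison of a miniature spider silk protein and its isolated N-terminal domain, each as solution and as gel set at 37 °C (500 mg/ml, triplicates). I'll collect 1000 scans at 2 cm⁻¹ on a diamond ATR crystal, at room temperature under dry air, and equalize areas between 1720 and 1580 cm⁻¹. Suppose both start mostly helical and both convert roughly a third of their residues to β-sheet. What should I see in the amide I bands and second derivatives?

Let's imagine that our triplicates agree beautifully but give the wrong picture, and work backwards. Area normalization would conceal anything else absorbing in the window, and liquid water bends near 1640 cm⁻¹, where dry air won't remove it. To hide the conversion, it would have to swamp the protein. At 500 mg/ml, though, we have roughly 5 M peptide groups against roughly 35 M water, and each peptide group absorbs some twenty times more strongly. The protein should dominate. Water's broad band is also suppressed in the second derivative, so ordinary buffer subtraction is ample for a qualitative comparison.

One step earlier, we have the sample on the crystal. Could we be reading adsorbed protein, or a solution that has already converted? We probe roughly a micrometre, while an adsorbed layer is only nanometres thick, so it contributes little. Drying or gelling during the many minutes needed for 1000 scans is more plausible, but it would have to mimic much of the 37 °C conversion to erase the contrast. That is unlikely in a covered drop at room temperature, and comparing early and late scans would reveal it.

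We should therefore see both solutions peaking near 1650–1655 cm⁻¹, with a strong second-derivative minimum there. Both gels should show a broader amide I band, with less helical intensity and a clear shoulder or second peak around 1620–1630 cm⁻¹. Their second derivatives should gain a pronounced minimum at that position while keeping a weaker helical one, perhaps with a small feature near 1690–1695 cm⁻¹ if the sheets are antiparallel. The sheet minimum may be the deepest even at one-third conversion, because derivatives favour narrow bands. Subtracting solution from gel should give a positive lobe near 1625 cm⁻¹ and a negative one near 1653 cm⁻¹, of broadly similar size for both proteins.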